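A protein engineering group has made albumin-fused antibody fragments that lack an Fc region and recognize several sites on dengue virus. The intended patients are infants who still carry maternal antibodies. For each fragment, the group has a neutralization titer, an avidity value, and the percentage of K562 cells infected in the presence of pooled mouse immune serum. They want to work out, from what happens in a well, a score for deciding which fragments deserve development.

The infected cells in such a well arise mainly when virions, coated with too little IgG to neutralize them, enter through FcγRIIA. A fragment without Fc cannot engage that receptor. It can lower infection by neutralizing the particle or by taking the place of enhancing IgG.

Displacement depends on where both competitors bind and how tightly. The measured percentage therefore belongs to the fragment and serum together. Neutralization and avidity are measured without the competitor, so they may order fragments sharing an epitope yet misorder those binding different sites. Since mice and people make different repertoires, changing the serum can also reverse a verdict. The score must consequently be measured against human antibodies.

Take separate sera from several donors with primary infections by serotypes other than the test virus. Titrate each on K562 cells to its enhancement peak. Hold virus with that dilution for 30–45 minutes, then with a twofold fragment series for a similar time. Add cells and count infection by cytometry after 48 hours.

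Let A be the percentage infected with serum alone and B the percentage with serum plus fragment. Sera differ in how much they enhance, so normalize within each donor:

R = B / A.

For whole Fc-silenced IgG, the series starts at 2,000 ng/mL, and R below about 0.5 at 1,000 ng/mL tentatively indicates protection. That boundary is weakly supported and needs recalibrating against survival for fragments.

To do so, pilot each serum's dose in mice. Give serum on day −1, sublethal challenge on day 0, and each fragment on day 1. Nonimmune-serum and known-protector controls should live, while nonbinding-fragment controls should reach humane endpoints. Reject fragments on these outcomes, ideally across two or more donors, and use mouse serum only for further ranking. Human serum might merely set a lower bar, and neither model has been validated against patient outcomes.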